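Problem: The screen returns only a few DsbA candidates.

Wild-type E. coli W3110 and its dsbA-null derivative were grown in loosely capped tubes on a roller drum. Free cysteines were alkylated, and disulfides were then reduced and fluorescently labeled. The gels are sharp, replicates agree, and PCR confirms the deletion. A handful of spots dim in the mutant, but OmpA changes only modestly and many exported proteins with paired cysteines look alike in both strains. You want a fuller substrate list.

Likely cause: Rolling keeps cultures aerated, which allows some substrates to form disulfides by another route, probably direct oxidation by air. That route only has to outrun growth to mask the deletion.

Remedy: Repeat with each strain in a sealed 15 mL screw-cap tube filled to the very top, keeping a rolled pair for comparison. Use a small inoculum and track density in sacrificial tubes. While cells are still growing, at OD600 0.4 at most, open and quench at once with one-ninth volume of ice-cold 100% (w/v) TCA. Ice for at least 20 minutes, then label as usual.

Reference fluorescence and stain to abundant cytoplasmic proteins. Within each growth condition, pursue spots whose fluorescence per protein is consistently at least 1.5 times higher in wild type.

Verification: The effect is not well tested across strains, so confirm that mutant OmpA dims much further after sealed growth. If it does not, look for bubbles, oxidants in the medium or oxidation during handling. New hits may not require DsbA in air, where pulse-chase can test for slowed oxidation.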